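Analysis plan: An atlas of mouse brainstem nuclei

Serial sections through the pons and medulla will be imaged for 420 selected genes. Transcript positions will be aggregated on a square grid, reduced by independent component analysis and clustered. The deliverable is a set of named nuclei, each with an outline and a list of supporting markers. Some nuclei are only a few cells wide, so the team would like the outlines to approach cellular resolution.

Rationale. Atlas names will depend on components that carry recognizable groups of genes. A 10 µm grid is the obvious route to fine outlines, but in mouse brain with a few hundred genes it can leave something like a third of components with one gene apiece, and clustering is reported to suffer too. A 40 µm grid yields far fewer such components while recovering regions and dispersed cell types, so it will be our starting width. Because the supporting evidence is narrow and our smallest nuclei need detail, we will test finer grids on our own tissue.

Step 1. We will select one section containing large and small nuclei. Before analysis, we will record the panel markers expected for motor neurons, monoaminergic neurons, astrocytes, microglia and endothelium.

Step 2. That section will be gridded at 40, 20 and 10 µm, and the three versions will receive identical processing.

Step 3. Bins containing fewer than five transcripts will be excluded. All genes will be normalized with sctransform, and FastICA will be run for 100 components.

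Step 4. Each component will be oriented to make its most extreme weight positive. Only those with kurtosis greater than 3 will be carried forward.

Step 5. Contributors will be defined as genes whose loading z-score has a magnitude of 3 or more. The number of single-contributor components will be recorded for description only, since a lower number need not mean better recovery of cell types.

Step 6. Components will be annotated from their contributors and spatial distributions. Uninterpretable ones will be dropped before the bins are clustered.

Step 7. A width will qualify only if the expected populations, including the scattered ones, retain several coherent markers and the clusters can be read anatomically. Sharper outlines alone will not qualify it.

Decision. The atlas will be built at 10 µm if that width qualifies, and otherwise at 20 µm if that one does. If neither qualifies, we will stay at 40 µm and label unresolved neighboring nuclei jointly.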